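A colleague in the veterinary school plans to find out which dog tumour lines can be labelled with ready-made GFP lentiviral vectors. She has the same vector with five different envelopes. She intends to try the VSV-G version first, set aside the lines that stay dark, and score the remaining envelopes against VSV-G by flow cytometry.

Her first round could discard usable lines. With replication-competent eGFP VSV, human lines such as SNB-75 resist VSV-G yet are efficiently infected through certain tibrovirus glycoproteins. That pattern is unproven for lentiviral vectors, but she should not presume VSV-G is universal. The place to start is all five envelopes on every line, with untreated wells and a susceptible reference to check the vectors. She should keep any line that one envelope labels strongly, and report each percentage of GFP-positive cells without dividing by VSV-G.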